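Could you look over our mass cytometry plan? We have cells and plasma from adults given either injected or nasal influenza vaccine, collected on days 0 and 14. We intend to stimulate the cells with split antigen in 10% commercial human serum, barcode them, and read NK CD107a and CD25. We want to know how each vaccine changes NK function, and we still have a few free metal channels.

Give one channel to IFN-γ. Your serum's influenza antibodies already drive CD107a and CD25, so expect little movement between visits. CD25 reflects IgG and type I interferon and does not detectably require IL-2.

For cellular changes, split one serum lot, deplete half with protein G, and compare antigen-induced IFN-γ across visits in each half, stratified by cytomegalovirus serostatus.

For antibody changes, measure CD107a on each donor's day 0 cells with their day 0 versus day 14 plasma. Keep the arms separate, as a rise is expected only after injection. Findings vary between laboratories, including decreases, so confirm the pattern locally.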